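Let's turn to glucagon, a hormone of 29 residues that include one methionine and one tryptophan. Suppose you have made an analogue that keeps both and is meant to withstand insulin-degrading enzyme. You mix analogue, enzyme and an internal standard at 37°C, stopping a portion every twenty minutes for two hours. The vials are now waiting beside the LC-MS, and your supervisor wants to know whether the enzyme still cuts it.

Which molecules count as survivors? All those with an unbroken backbone do, including any that have picked up oxygen. Those can make up nearly half your peptide by the last vial. If you watch only the original mass, you will credit the enzyme with cuts it never made.

So scan the first and last vials before choosing ions. At charge four, one oxygen moves the signal up four m/z units, and two move it up eight. Record each full-length form you find, in every vial, at the same charge states. Look ahead of the main peak for the sulfoxide.

Now add the unmodified and oxidized areas. That addition is the thing to remember. Divide by the internal standard area, and set the starting ratio to 100 percent.

Could you just subtract a control without enzyme? No, because the enzyme preparation may influence oxidation. We know little about why, so measure it directly.

A level sum, no fragments and a properly digested positive control together support resistance. Whether the oxidized hormone still works requires another assay.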